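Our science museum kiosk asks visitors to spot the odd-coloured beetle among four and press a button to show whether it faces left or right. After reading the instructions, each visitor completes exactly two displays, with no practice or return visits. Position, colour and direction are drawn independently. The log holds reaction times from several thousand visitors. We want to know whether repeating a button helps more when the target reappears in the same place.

1. Check how much history precedes the measured response. In long runs of trials, responses from two or more trials back may help at other positions even when the latest does not, so a one-back comparison can exaggerate position specificity. A kiosk visitor's second response has only one predecessor. The ordinary one-back analysis therefore covers the whole task history.

2. Label each second display by whether the button, target position and colour repeated. Then remove visitors with errors or implausible times, using limits set beforehand, because their presses may not reflect the intended judgement.

3. Regress second-display reaction time on button repetition, position repetition, their interaction and colour repetition. Ordinary regression is enough because each visitor supplies one outcome.

4. Report the switch-minus-repeat benefit at the same and at different positions, with confidence intervals. Use the interaction to answer the question, since it directly tests whether those benefits differ.

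5. Describe the result as priming from the first display to the second, because that is what the kiosk measures. There are no older lags to model.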